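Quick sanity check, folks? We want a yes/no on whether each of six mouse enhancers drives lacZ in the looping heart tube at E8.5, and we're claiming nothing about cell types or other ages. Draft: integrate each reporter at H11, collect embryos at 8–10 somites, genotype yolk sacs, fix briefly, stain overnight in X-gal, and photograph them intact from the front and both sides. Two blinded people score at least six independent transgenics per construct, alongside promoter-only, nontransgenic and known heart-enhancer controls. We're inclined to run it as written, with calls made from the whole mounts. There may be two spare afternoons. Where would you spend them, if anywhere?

At 8–10 somites, the heart tube is a few hundred micrometers across and bulges from the ventral surface, with a wall only a few cells thick and very little tissue over it. A small substrate diffuses across such distances in minutes to tens of minutes, whereas staining lasts all night. Penetration is therefore unlikely to be limiting, and the known heart enhancer would reveal overfixation or a failed staining solution.

The next comparison is between the size of the target and the resolution of the photographs. A stereomicroscope resolves features tens of times smaller than the loop. Stain in the foregut or adjacent mesoderm could project onto the heart in a frontal image, but those tissues lie dorsal to it, and the two lateral views separate them from the protruding tube. Myocardium and endocardium are close enough that distinguishing them could require sections. Either counts as a yes here, however, so that distinction would change no call.

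Background should be small beside a useful signal. Endogenous galactosidase activity is low in the embryo proper at this age, and the nontransgenic embryos show whatever remains. Activity from the promoter or the locus appears in the promoter-only controls. Because every reporter sits at H11, the large position effects of random integration are removed. Even if an active enhancer stained detectably in only half its embryos, the chance of six blanks would be one in 64, and consistency at a fixed locus should usually be better than that.

Finally, a window of two somites spans only a few hours, which keeps staging differences modest, and activity at earlier or later ages lies outside the claim. Two blinded scorers provide reasonable protection against wishful reading of faint color.

Sectioning or clearing would thus add detail finer than the question needs. Run the experiment as written and make the calls from the whole mounts, leaving both afternoons free.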